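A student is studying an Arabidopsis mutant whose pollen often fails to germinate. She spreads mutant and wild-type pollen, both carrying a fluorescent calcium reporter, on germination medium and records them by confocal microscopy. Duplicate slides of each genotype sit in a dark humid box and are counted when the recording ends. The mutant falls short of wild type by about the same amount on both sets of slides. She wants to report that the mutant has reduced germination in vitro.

**1. When can a difference between identically recorded samples be misleading?**

It can mislead when a mutation or treatment makes cells less able to withstand the recording itself. The same laser dose then holds back one group more than the other. This possibility needs testing whenever the evidence comes entirely from filmed cells, especially if the filmed wild type also performs badly.

**2. Could that account for this student's finding?**

No. The pollen in the humid box germinated or failed without laser exposure or time in the imaging chamber, yet the mutant lagged by a similar amount. Had recording created the defect, the genotypes would have germinated about equally well there. Further controls for imaging are unnecessary.

**3. How should she analyze and state the result?**

She should proceed normally, applying one germination criterion throughout, such as a tube longer than the grain's diameter. For each independent pollen collection, she subtracts the mutant proportion from the wild-type proportion, then reports the mean difference and its confidence interval. If the interval lies above zero, her proposed conclusion stands.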